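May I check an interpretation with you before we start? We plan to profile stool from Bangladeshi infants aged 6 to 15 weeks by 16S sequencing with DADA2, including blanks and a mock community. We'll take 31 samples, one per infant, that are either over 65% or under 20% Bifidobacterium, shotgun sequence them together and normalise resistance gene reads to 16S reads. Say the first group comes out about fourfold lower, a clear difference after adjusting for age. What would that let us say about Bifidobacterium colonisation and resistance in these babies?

I'll follow a resistance gene from the baby to the ratio. Stool captures bacteria shed from the gut, leaving some mucosal residents behind. Extraction then favours easily broken cells, and bifidobacteria can be under-recovered or missed by some primers. The mock community should expose a large bias, provided it includes them, and a modest one would hardly swap samples between groups as far apart as 20% and 65%.

Sequencing next discards the total amount of bacteria. Could a high Bifidobacterium sample simply contain fewer other organisms? It could, but it would still be a community dominated by Bifidobacterium. Dividing resistance reads by 16S reads cancels total load and largely removes the effect of human DNA, so the comparison remains valid on that scale. To erase the difference per gram of stool, the high group would need about four times as many 16S copies per gram. I wouldn't assume that, although only a load measurement could settle that separate question.

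Finally, reads count only if they match known genes, and they arrive without their hosts attached. Enterobacteria carry many catalogued resistance genes, both intrinsic and acquired, while bifidobacteria carry few. If other bacteria make up, for illustration, 20% of one group and 85% of the other, that alone gives about a fourfold difference. I see this as the likely explanation of a real association, and it requires no active suppression of resistant strains.

I would say that, in these infants, Bifidobacterium-dominated stool communities carry about fourfold fewer known resistance genes per 16S copy than communities with little Bifidobacterium, after allowing for age. The likeliest reason is that resistance-rich taxa make up less of the community. That fits a benefit of colonisation, but it doesn't establish causation, absolute gene load or fewer resistant infections, and feeding or earlier antibiotics could influence both measurements.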